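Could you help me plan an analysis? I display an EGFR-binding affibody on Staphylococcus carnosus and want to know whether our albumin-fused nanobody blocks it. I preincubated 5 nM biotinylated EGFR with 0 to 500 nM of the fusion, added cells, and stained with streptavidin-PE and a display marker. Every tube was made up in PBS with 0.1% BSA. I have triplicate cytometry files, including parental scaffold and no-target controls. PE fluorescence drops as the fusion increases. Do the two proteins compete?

You can analyze this as an ordinary competition experiment.

Albumin complicates this readout when it is titrated into the hundreds of micromolar. There it can lift the signal of target binders without moving the negatives, and you would need an unrelated EGFR binder across the series to establish the baseline. Your tubes all contain the same 0.1% BSA, about 15 µM, and the fusion adds at most 0.5 µM. Albumin is therefore low and almost constant, so the sample without fusion is the right baseline.

1. Gate single, display-positive cells the same way in every file, and export the median PE and display fluorescence.

2. Confirm that the parental scaffold and no-target controls remain at background. If they climb, resolve the nonspecific staining before fitting anything.

3. Subtract background from each PE median and divide by the display signal. Call this value S.

4. Calculate the percentage of binding remaining as 100 × S(with fusion)/S(without fusion), keeping the replicates separate.

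5. Plot that percentage against the logarithm of fusion concentration and fit a four-parameter inhibition curve. Report the IC50 with its uncertainty and the lower plateau. If the curve has not leveled off by 500 nM, report the inhibition at that concentration and leave the plateau undetermined.

6. Interpret the depth of the decline. A fall to background supports mutually exclusive binding. A clear plateau above background suggests partial interference, or a fraction of EGFR that the fusion cannot bind.

With clean controls, your dose-dependent drop is evidence of competition. It does not prove that the epitopes are identical, because a bulky fusion can also obstruct a neighboring site. The IC50 depends on the EGFR concentration and incubation conditions, so state those alongside it. The files you already have are sufficient for this analysis.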